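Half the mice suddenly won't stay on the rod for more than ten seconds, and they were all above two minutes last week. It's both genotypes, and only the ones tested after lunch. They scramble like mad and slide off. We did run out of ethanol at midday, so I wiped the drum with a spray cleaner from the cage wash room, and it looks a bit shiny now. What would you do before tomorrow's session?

The cleaner has almost certainly left a slippery film on the drum. The timing, the shine and both genotypes sliding off all fit, so I'd wash it today and repeat the affected session.

- Read the bottle's label. Detergent should wash off, while silicone or oil from a steel polish takes more work. If it is an irritant or corrosive, rinse the mice's paws with lukewarm water, dry them and tell the vet.
- Unplug the machine and remove the drum if you can. Scrub along the grooves with a soft brush, warm water and a little dish detergent, then rinse several times. Do the dividers too.
- Borrow some 70% ethanol for a final wipe, keeping it off any acrylic, and let everything dry overnight. The drum should look as it did before and drag against a clean glove.
- Before testing, run two or three trained mice, ideally from outside the study. If they manage their usual times, carry on.

If they still slide, wash again and try 70% isopropanol if the manufacturer allows it. A surface that stays glossy or feels tacky may be damaged and need replacing. Avoid sanding or taping it mid-study, because changing the grip breaks comparability with last week. If grip seems normal but they still fall, check that the speed and acceleration settings weren't changed at lunch, and count revolutions against a stopwatch.

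Check the affected mice for sore paws and torn nails, then give them a minute at about 4 rpm before retesting, since repeated falls can make them hesitant or prone to jumping. Give the morning group the same refresher and rerun them too, so that everyone is compared on the same day.

Mark all runs after the spray as invalid because of an equipment fault, including any that looked normal. If ethanol runs out again, a water-dampened towel followed by a dry one will get you through the session.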